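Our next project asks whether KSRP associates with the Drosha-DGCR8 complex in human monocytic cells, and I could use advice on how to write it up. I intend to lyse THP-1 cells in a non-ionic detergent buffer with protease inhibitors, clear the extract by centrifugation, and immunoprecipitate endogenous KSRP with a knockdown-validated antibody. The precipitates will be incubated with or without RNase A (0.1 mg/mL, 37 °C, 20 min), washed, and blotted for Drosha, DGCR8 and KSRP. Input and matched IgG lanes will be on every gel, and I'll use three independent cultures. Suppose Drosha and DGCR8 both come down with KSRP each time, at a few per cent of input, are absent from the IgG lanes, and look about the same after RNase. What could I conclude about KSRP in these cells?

Let's follow a KSRP molecule. At lysis it leaves the crowded nucleus and spends hours in dilute extract. Could it first meet Drosha there? That is possible, but these endogenous proteins already share a compartment, and dilution generally favours dissociation. The easiest new encounter is on a shared RNA, which we test next.

On the beads, it spends 20 minutes at 37 °C with abundant RNase A. Exposed RNA tethers should be cut, and the wash removes released partners. If such tethers explained most of the recovery, we would see a clear drop, and we don't. A short, protected RNA could survive, particularly a pri-miRNA hairpin held by these proteins. That limits what we say about direct contact, but it would still be an association with the complex.

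So we can write that endogenous KSRP reproducibly and specifically co-immunoprecipitates with Drosha and DGCR8 from THP-1 extracts, and that the association resists RNase A. This supports KSRP associating with a fraction of Microprocessor in these cells, and a few per cent of input is reasonable for a regulatory partner. Direct binding and an effect on miRNA processing would be separate claims needing their own experiments.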